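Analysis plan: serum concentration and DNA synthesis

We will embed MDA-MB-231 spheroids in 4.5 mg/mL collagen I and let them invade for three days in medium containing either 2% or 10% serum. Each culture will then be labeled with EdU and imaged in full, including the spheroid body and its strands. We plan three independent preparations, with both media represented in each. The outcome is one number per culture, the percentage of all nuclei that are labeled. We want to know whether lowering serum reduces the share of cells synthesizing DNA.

Most people would start by dividing EdU-positive nuclei by total nuclei and comparing the two media, and that is the right analysis here.

EdU can mislead when it is used to say where along an invading strand cells divide. In this line, synthesis can concentrate among followers while cells drift forward during G2 and divide nearer the tip. Labs differ on that result, so a study of division sites should check it against a mitotic marker. Our outcome, however, is DNA synthesis totaled over the culture. A labeled cell contributes the same count wherever it sits and wherever it later goes.

We will proceed as follows.

1. On day three, we will add 10 µM EdU for 2 hours at 37 °C. Timing will be identical in both media, since a longer pulse labels more cells.
2. We will fix immediately in 3.7% formaldehyde, permeabilize with 1% Triton X-100, detect EdU and counterstain all nuclei.
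3. We will collect stacks through each entire culture with the same acquisition settings, and code the files to hide the serum concentration.
4. We will segment nuclei in three dimensions so that each is counted once, and apply one positivity threshold to both groups within a preparation.
5. For each culture, we will calculate the labeling index as 100 × EdU-positive nuclei / all nuclei, combining the body and strands.
6. We will average the cultures in each medium within each preparation, then subtract the 10% serum mean from the 2% serum mean. The preparation is the unit of replication.
7. We will report all three paired differences, their mean and its 95% confidence interval.

If the labeling index is reliably lower in 2% serum, we will conclude that lowering serum reduces the share of cells synthesizing DNA.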